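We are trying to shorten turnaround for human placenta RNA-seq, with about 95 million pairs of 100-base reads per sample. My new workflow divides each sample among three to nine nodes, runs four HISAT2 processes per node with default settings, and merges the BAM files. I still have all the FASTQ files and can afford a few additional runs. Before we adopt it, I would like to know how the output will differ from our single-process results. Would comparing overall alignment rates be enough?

No, that rate will probably rise by less than 0.1 percentage point while larger changes go unnoticed. Expect roughly 1–2% more unique reads, around a tenth fewer secondary alignments, and slightly fewer alignments in total.

HISAT2 reuses splice sites found in earlier reads. You might expect those sites to settle ties, but they seem mainly to open up additional placements. A process given only part of a sample misses some, and so labels otherwise multimapped reads unique. That gain is no evidence of improved accuracy.

Here is how to assess your workflow.

1. Count independent processes. With four per node, you have 12 to 36 chunks. The shifts grow much more slowly than the chunk count, so do not extrapolate linearly.
2. Consider fewer processes with more threads, such as one per processor socket. Use the same chunking for all production samples.
3. Align one representative sample unsplit and at the smallest and largest chunk counts you are considering.
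4. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. This is the most informative comparison. Check whether a fall in multimapped reads accounts for the unique gain.
5. Match unique reads across runs by name and mate, and count those with a different chromosome or position. Somewhat under 1% may move. Compare mismatch rates too, which may rise slightly.
6. Investigate shifts that are reversed or much larger than expected, starting with missing chunks and differing settings.

These expectations rest on limited evidence, and the mechanism is inferred. Depth, read length and junction annotation may change the sizes, so rely on your own comparison, and do not carry the pattern over to other aligners.

Using `--no-temp-splicesite` with a shared junction list should remove the cause. That remedy is untested, so apply it to both split and unsplit runs and repeat the comparison before depending on it.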